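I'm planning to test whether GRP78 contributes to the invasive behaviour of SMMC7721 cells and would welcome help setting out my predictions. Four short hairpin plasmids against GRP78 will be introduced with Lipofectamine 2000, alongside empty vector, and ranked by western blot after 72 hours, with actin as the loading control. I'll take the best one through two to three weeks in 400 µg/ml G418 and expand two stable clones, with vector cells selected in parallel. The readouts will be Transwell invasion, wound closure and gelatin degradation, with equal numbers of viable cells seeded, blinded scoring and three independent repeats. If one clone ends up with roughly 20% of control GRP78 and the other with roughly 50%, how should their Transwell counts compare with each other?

The prediction depends on whether invasion tracks the amount of GRP78 remaining. GRP78 supports the folding of secreted and membrane proteins, including those involved in adhesion and matrix degradation, and can also contribute to signalling at the cell surface. If it promotes invasion here, deeper depletion should generally impair invasion more, although the response could have a threshold or a plateau.

The main uncertainty is that each clone descends from a single cell, with its own integration site, baseline invasiveness and adaptation to weeks of selection. Those differences would have to exceed the effect of a 2.5-fold difference in GRP78 to reverse the order. That is possible, especially if the response has plateaued, but nothing given favours a reversal. It mainly limits interpretation, because three repeats of the same two clones cannot establish a dose response. Additional clones or an shRNA-resistant rescue would strengthen that claim.

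Deeper knockdown could also reduce growth or survival during the assay, lowering counts independently of invasion. However, these clones will already have tolerated expansion, and equal numbers of viable cells will be seeded. Over a typical assay of about a day, a modest growth difference would probably exaggerate the gap slightly without producing a large one. A parallel plate in the same medium would show its size.

If GRP78 contributes to invasion, the clone retaining about 20% should give fewer invaded cells than the clone retaining about 50%, with the vector control highest. The counts need not be proportional to protein, so a 2.5-fold difference should not be predicted, and the 50% clone could lie close to the control. Similar reductions in both clones would still be compatible with a role for GRP78. Wound closure and gelatin degradation would be expected to follow the same order to the extent that motility and proteolysis each contribute.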